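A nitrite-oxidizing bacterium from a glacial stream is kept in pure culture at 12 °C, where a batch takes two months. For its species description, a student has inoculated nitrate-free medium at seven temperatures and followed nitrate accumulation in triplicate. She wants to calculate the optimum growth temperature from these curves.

At constant yield Y, biomass X and nitrate P rise together: dX = Y dP. Transfer dilutes both equally, so P ≈ X/Y. Exponential growth then gives ln P = ln P₀ + μt, where P₀ is carried-over nitrate. The slope μ is the growth rate.

An inoculum fraction f regrows by a factor of 1/f, giving log2(1/f) doublings, only 2.3 at 20%. The first slope therefore describes cells barely removed from 12 °C. Any harm that builds over generations could remain hidden, and slowing could continue beyond the second passage. Three passages provide about seven doublings.

She should therefore carry the apparent optimum, its neighbors and a 12 °C control through at least three passages, keeping dilution and nitrate at transfer constant. She should reject temperatures where rate or final nitrate keeps falling against the control, extend unclear series, and report the fastest stable temperature. Cold bottles may need a year.

Evidence for such decline is thin and comes from ammonia oxidation, and accumulating damage is an untested explanation. If her slopes hold steady, the first estimate stands.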